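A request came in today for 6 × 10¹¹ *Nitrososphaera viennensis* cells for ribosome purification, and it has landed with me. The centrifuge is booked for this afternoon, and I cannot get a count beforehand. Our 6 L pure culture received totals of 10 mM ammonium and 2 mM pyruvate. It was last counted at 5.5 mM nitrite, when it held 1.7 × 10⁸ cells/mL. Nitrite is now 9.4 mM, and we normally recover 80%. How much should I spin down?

I should check the medium before scaling up that count. A total of 10 mM ammonium calls for at least 5 mM pyruvate, and this culture received only 2 mM. Peroxide from the cells steadily destroys pyruvate, and when protection runs out they can keep oxidizing ammonia without multiplying. I cannot assume that the latest nitrite represents any new cells.

I will therefore use the last measured density. The volume is 6 × 10¹¹ divided by (1.7 × 10⁸ × 0.80), which is about 4,400 mL. I will take 4.5 L and save a sample for counting later. Scaling by nitrite would have suggested only 2.6 L, potentially leaving the preparation about 40% short.

The remaining culture gets another 3 mM pyruvate, followed by counts and a check for bacterial contamination. For future runs, I will add one mole of pyruvate with every two of ammonium, feeds included. Nobody has pinned down the true minimum, so I will verify with late counts that growth keeps pace.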